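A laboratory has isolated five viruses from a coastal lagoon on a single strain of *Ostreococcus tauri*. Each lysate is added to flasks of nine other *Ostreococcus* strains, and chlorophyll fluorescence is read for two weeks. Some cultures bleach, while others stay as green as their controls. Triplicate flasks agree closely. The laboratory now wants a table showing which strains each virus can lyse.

The table needs a second assay, because lytic host range depends on format. On less susceptible hosts, liquid culture may miss about half of the pairs that clear in soft agarose. Occasionally the reverse occurs. Replicate flasks cannot expose either difference.

Test every strain both ways with the same lysate, starter cultures, light and temperature. Embed exponentially growing cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing after seven days as strong, small or turbid, or absent. In liquid, combine about 10^6 cells and 10^7 particles per ml, and follow the ratio of infected to control fluorescence for about fifteen days.

Count particles in all cultures and calculate ln(final/initial concentration), confirming increases by titration on the isolation host against a cell-free control. Repeat disagreements with diluted lysate, since discrete plaques at high dilution indicate propagation.

Tabulate plate lysis, liquid lysis and virus production separately, marking reproducible disagreements as assay-dependent. The evidence comes from one algal system, so measure the gap in your own panel instead of applying a correction.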